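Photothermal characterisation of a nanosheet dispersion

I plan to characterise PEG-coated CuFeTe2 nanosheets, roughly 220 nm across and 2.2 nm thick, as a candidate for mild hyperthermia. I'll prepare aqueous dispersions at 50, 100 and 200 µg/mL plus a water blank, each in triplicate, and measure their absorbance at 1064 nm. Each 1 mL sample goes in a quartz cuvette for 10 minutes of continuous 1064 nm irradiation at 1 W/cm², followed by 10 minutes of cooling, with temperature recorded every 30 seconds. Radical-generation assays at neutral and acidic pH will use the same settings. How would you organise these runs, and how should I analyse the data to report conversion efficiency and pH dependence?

I first ask whether the laser could alter the sheets. Continuous light at 1 W/cm² leaves such thin particles essentially at the water temperature, so fragmentation is unlikely. Warm acid could accelerate leaching, but that may be part of the radical chemistry itself. Comparing spectra before and after exposure, and repeating a few heating cycles, would reveal any loss large enough to matter.

Water absorbs appreciably at 1064 nm, but the blank covers that. Ten minutes may not quite reach steady state, so I'd fit the plateau instead of assuming it.

The plan is sound, and I'd run fresh aliquots in mixed order with the same cuvette, starting temperature and geometry, gentle stirring, and the probe outside the beam. I'd measure the power P actually entering the sample. The slope of ln(T − Tambient) against cooling time gives −1/τ, and hS = Σmc/τ, including the cuvette's participating heat capacity. Fitting heating to ΔT = ΔT∞(1 − exp(−t/τ)) gives the plateau. Efficiency is then η = (hSΔT∞ − Qblank)/[P(1 − 10^−A)], with A measured against water over the laser path and Qblank obtained from the water run. I'd report η at each concentration, noting that A includes scattering and that the blank slightly overcorrects in dark dispersions.

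For radicals, I'd compare irradiated, dark and temperature-matched dark samples at each pH, with nanosheet-free controls and equal peroxide if used. I'd report blank-corrected initial rates, calibrating the probe at each pH or reading at a common pH, so that acidity, heating and any additional light effect can be distinguished.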